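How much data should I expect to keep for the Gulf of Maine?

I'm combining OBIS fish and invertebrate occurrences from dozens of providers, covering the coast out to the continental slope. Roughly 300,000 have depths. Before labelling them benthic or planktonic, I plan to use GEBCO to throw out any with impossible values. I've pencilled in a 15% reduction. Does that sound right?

Best answer: Allow for nearer 50%, concentrated on the shelf, with benthic records making up only a few percent of what remains. Even slight mismatches can put genuine bottom catches beneath their pixel.

Report two tests separately. First, exclude depths beyond 500 m located shoreward of that contour, which should cost very little. Second, flag and retain records whose depth exceeds the pixel's by more than their stated accuracy, leaving them out of the labelling.

These proportions don't hold for everyone, so try a random subset and map the failures.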